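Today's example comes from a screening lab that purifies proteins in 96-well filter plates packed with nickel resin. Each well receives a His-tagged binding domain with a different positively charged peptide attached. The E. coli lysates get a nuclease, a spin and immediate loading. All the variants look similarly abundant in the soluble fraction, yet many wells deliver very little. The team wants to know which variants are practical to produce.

Before you discard any variants, ask what went through into the collection plate. A cationic fusion can be perfectly soluble and barely stick to nickel. Perhaps its tag is covered up; we don't know for sure. Either way, chewing up DNA and working fast can miss that loss, and you end up ranking capture when you meant to rank production.

So change what happens before the spin. To 180 microliters of crude lysate, add 20 microliters of 2% sarkosyl in lysis buffer. That gives you 0.2%. Seal the plate and mix gently at room temperature for 15 to 18 hours. Only then do you clarify, filter, load and wash. Elute with 500 millimolar imidazole, again with 0.2% sarkosyl, and dialyze. You can get much better recovery and purity, and the protein generally keeps its fold.

Don't assume that an hour on ice or another detergent will do the same job. And because the evidence comes from a few proteins on columns, include untreated wells. Blot what passes through, look for clipping, and confirm that your domains still bind their partner.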